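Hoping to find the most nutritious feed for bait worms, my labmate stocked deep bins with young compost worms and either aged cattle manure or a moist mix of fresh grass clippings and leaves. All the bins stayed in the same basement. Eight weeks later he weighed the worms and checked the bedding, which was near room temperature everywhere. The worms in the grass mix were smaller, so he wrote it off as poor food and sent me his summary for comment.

His conclusion is premature. Fresh clippings piled deep can heat strongly within days and cool long before week eight, so his one reading cannot exclude early heat stress. He should report that the temperature history is unknown and that food value is only one possible explanation. On repeating the work, he should take core and edge temperatures daily from filling, note where the worms gather, and track weight and survival. If the feeds heat differently, he should add cooled bins of both, otherwise unchanged, and confirm that their temperatures agree. A smaller size difference there would point to heat.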